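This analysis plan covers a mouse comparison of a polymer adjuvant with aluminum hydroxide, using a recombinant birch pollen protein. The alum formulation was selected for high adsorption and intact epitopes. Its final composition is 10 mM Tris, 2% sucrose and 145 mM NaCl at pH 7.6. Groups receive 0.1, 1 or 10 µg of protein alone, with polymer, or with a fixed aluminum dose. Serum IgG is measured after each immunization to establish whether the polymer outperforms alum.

The usual analysis takes a well-adsorbed alum formulation as a fair benchmark, which can mislead when a low-salt buffer weakens the response despite good binding. Here the final mixture contains 145 mM NaCl, so that concern does not apply, and the usual analysis will proceed. We will compare log titers between adjuvants at each antigen dose after every immunization, reporting geometric mean ratios with confidence intervals. Alum will also be compared with protein alone to confirm its activity. No additional buffer arm is required.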